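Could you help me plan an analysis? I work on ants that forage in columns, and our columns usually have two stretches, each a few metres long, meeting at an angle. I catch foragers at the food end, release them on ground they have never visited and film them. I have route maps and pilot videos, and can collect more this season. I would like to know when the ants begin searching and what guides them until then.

Keep the path beyond the first sharp turn. That turn is usually scored as search, but on routes like yours it can be a switch to the inner leg, even without pheromone or familiar views.

1. Measure each leg's inbound bearing, length and width, giving the bearing a tolerance of ±arctan(half-width/length). Lay the map over the test site, capture point on release point, to locate the fictive bend and nest.

2. Film for about five minutes. Cut paths at turns above 60° maintained for at least 20 cm, and measure each segment's heading from its own beginning.

3. Run a Rayleigh test on each successive segment, using Z = nr² for n ants with mean resultant length r. Uniform headings fit search, though a small sample may miss real direction.

4. For directed segments, compare the mean's 95% confidence interval with the bearings of both legs, the bend, the nest and the release point. This comparison matters most. Agreement with the inner leg supports retracing, a course towards release suggests backtracking, and unmatched directions remain unexplained. Do not demand matching distances, since ants may turn only two-fifths to four-fifths of the way to the bend.

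5. From each turning point, compute the fictive nest's bearing as atan2(eastward offset, northward offset). Compare it with that ant's heading in a paired circular test. Early turns help, because at the bend itself the nest and inner leg lie in the same direction.

6. Before displacement, give some ants from the far end 20 seconds at the bend, supplying cues without the walk. Have others walk the outer leg's first half twice, supplying distance without those cues. Switching only in the latter implicates path integration.

The evidence rests on a few colonies of one species, so check yours individually. Separate memories for each leg remain an inference, and three-legged routes may not be retraced in full. If a pilot video ends at the turn, simply call it a reorientation.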